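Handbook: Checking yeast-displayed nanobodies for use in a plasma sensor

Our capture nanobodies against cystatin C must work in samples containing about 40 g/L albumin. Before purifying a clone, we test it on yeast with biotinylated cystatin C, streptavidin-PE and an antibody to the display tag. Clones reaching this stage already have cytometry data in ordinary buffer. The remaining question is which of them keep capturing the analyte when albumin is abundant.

1. Prepare yeast displaying a reference that binds cystatin C but not albumin, preferably something other than a nanobody. This step matters most. Concentrated albumin can lift binders' signals while non-binders stay at background, so an unaffected clone need not give a flat curve, and blank subtraction cannot fix that.

2. Add the parental scaffold and a nanobody against an irrelevant antigen to detect nonspecific staining. Confirm that the display tag does not bind albumin, since that would confound every strain.

3. Fix the cystatin C concentration and take all strains through zero to 600 µM albumin, with several high points. Evidence for the rise is narrow and comes from staphylococcal display, so the reference must establish its size on yeast.

4. Read the controls before the candidates. Climbing negatives suggest nonspecific staining. Flat negatives with a rise in both reference and candidate indicate an assay effect. A candidate falling against a steady or climbing reference suggests competition.

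5. Subtract background and divide by display level to obtain S, which allows for expression differences. Calculate R = S(with albumin)/S(without albumin) and Q = R(candidate)/R(reference). Q near one means tolerance comparable to the reference's. This correction is unvalidated and assumes equal proportional enhancement, so match target occupancy and try a second reference.

6. To see whether a decline fits mutually exclusive binding, compare it with occupancy = T/[T + Kt(1 + A/Ka)]. T and A are free target and albumin, and Kt and Ka are their dissociation constants. Tight, exclusive albumin binding collapses the signal. Binding too weak to detect at a few micromolar can still compete at 600 µM.

7. Record a shared rise as retained binding. Brightness alone does not establish an affinity change, which requires target titrations with separately fitted plateaus or independent kinetics.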